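Can a sample hide its own target? DNA from sheep nasal swabs can inhibit the PCR meant to find a respiratory mycoplasma, possibly because so much other DNA is present. Diluted extracts may therefore identify carriers that undiluted ones miss.

Diatom culture medium can also conceal a secreted sugar polymer from the enzymes that detect it, possibly because neighbouring polymers inhibit them. Chromatography uncovers it. In each case, having enough target is useless if its surroundings stop the reaction.

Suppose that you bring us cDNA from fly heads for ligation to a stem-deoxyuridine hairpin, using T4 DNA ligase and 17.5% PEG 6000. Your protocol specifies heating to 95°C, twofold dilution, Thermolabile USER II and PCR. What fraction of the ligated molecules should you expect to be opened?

Your finished ligation is the unrefined sample, and USER II must act within it, so opening will fall short and the library will underrepresent your cDNA. Analogy cannot supply the size, but here it is about one molecule in ten. The roughly 97% cleavage of free adapter in ligation buffer does not apply, and the reason is unresolved.

We recommend purification, as for the diatom polymer, because twofold dilution is insufficient. Keep the deoxyuridine in the stem, as loops cleave less well. Column-purify into 16 µL water, add 2 µL of 10× CutSmart and 2 U USER II, and incubate for 15 minutes at 37°C. Then expect about 86% opening, after about 9% column loss.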